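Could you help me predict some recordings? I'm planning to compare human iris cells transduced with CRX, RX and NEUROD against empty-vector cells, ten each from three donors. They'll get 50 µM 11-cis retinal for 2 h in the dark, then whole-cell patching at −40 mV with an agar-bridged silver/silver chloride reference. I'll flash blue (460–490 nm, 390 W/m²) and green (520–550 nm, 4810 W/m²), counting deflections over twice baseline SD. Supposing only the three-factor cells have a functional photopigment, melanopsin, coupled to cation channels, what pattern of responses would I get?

Melanopsin absorbs best near 480 nm and is roughly a quarter as sensitive across your green band. However, your green flash carries about fourteen times as many photons as the blue (roughly 10^18 versus 10^17 per cm² per second), and both should be near saturation unless very brief. At −40 mV, opening nonselective cation channels gives inward current.

Could light this strong produce a current by itself? Even a pigmented cell absorbing all the green light falling on it would warm by only hundredths of a degree, roughly. The agar bridge keeps the reference wire away from the beam, and any effect on the pipette wire would also appear in empty-vector cells, so it wouldn't create a difference between groups.

Expect three-factor cells from all three donors to give inward currents to both colours, with green comparable to blue or somewhat larger. These should rise slowly, outlast the flash by seconds and probably shrink with closely repeated flashes. Empty-vector cells should stay at baseline, apart from occasional noise crossings of your threshold that aren't locked to the flash.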